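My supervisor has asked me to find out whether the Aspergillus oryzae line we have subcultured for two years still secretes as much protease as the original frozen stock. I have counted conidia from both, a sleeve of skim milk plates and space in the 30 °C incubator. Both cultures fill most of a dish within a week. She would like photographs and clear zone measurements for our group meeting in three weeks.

I could measure straight out of the incubator, but a mould this quick can bury its clear zone under new growth. Both lines might look negative even if they differ greatly, and younger colonies may not have released enough enzyme to help. So I should budget ten days: three at 30 °C to make the enzyme, then seven at 4 °C, where it can go on diffusing and breaking down protein around an arrested colony.

First I'll check that my plates match in depth and contain no nitrate, which could hide a weak producer. Each replicate gets about 1,000 conidia. Before bagging them for the refrigerator, I'll ink the colony outlines and take pictures. At the end, I'll list colony diameter, clearing diameter and half their difference for each plate.

This schedule is only lightly validated, so I'll watch that neither line crosses the ink, the original stock clears beyond it, and an unspotted plate stays milky. Similar halos won't rule out a modest decline. Before we decide which line to keep, I'll assay both supernatants.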